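Sort molecules by one property, and those that share it become a single entry in your notebook. Consider a reverse transcriptase jumping from one template to another. You score the intended jump by product length, but jumps to spare copies of the starting template can give that length too. You overcount, and it takes a different property, sequence, to apportion the band.

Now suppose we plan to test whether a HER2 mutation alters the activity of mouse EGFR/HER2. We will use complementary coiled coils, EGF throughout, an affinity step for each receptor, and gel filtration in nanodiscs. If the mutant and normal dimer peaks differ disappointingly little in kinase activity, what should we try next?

Our peak is as ambiguous as that band. Just as the enzyme can find another starting template, EGF-bound EGFR can find another EGFR, making something of the expected size. Those homodimers contain no HER2 to mutate. Their activity would dilute a real difference, and we might dismiss an important residue.

In mouse nanodiscs that remains a suspicion. In detergent, limited evidence says that all this purification can leave roughly equal numbers of the two dimers, and we don't know why.

So next, measure composition. Our substitute for sequencing is quantitative mass spectrometry: three EGFR per HER2 means only half the dimers are mixed. Then rebuild both preparations with a flexible linker replacing EGFR's dimerization arm, which should disrupt homodimers while sparing HER2 binding and phosphorylation. Verify that in the mouse proteins, recheck the ratios, and repeat the comparison.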